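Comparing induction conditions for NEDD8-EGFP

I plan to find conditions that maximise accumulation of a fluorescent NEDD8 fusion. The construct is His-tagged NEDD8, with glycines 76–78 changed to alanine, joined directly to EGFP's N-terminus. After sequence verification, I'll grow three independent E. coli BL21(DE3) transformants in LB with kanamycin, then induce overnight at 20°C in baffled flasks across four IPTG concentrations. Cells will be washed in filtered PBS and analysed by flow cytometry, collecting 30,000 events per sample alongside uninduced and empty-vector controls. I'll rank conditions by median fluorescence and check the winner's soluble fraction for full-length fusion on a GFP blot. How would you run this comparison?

The ranking would mislead if the brightest cells were full of free EGFP, because a cytometer cannot distinguish it from the fusion. NEDD8 is normally processed after glycine 76, and some E. coli strains carry proteases able to cut after ubiquitin-like domains. That cleavage depends strongly on the terminal diglycine, however. Changing residues 76–78 to alanine removes the motif and leaves no neighbouring glycine pair to replace it. BL21(DE3) is also deficient in Lon and OmpT, and any substantial clipping in the winner would appear on the blot near 27 kDa, well below the fusion at roughly 37 kDa.

Fluorescence could also understate accumulation if the chromophore failed to mature, which neither negative control would reveal. Maturation needs oxygen and time, but overnight growth in baffled flasks, followed by washing in aerated PBS, should supply both. Fluorescent aggregates could flatter a strongly induced culture, although a small fusion partner and growth at 20°C make this less likely, and the blot tests whether the chosen condition delivers intact, soluble protein.

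The remaining question is what the median represents. Strong induction can enlarge cells or leave a non-producing subpopulation, but both would be visible in the scatter and fluorescence distributions already being collected. Kanamycin selection also persists well overnight, limiting plasmid loss. Median fluorescence measures accumulation per cell, which need not track yield per flask, but it suits the stated aim.

The comparison can go ahead as planned, with the four IPTG concentrations ranked by median fluorescence and the winner checked by blot. The risk of a false winner appears low, and confidence is fairly high because the most plausible cleavage site has been disabled.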